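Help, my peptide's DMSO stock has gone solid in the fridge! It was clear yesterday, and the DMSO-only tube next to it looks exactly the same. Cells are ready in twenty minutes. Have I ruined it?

No, it's almost certainly fine. DMSO freezes at about 18.5 °C, so it normally goes solid in the fridge, just as your DMSO-only tube did.

Warm the closed tube in your hand or a 25 to 37 °C bath for a few minutes. Thaw it completely, since the peptide concentrates unevenly during freezing, then vortex and spin briefly. If it's clear, go ahead. Any lingering specks usually dissolve with another few minutes of warming or brief sonication.

Keep it off ice, or it will refreeze, and dilute it into warm medium with prompt mixing, ideally to 0.1% DMSO or less. Thaw the other tube for your matched vehicle control. Afterwards, aliquot the remainder and store it tightly capped at -20 °C.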